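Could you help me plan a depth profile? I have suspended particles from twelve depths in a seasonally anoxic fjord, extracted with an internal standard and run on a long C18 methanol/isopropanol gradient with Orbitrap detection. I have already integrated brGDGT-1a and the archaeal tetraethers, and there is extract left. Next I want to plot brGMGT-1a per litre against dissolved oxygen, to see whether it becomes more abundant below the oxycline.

Your profile depends on picking the right peaks. Expect brGMGT-1a just after brGDGT-1a, as a doublet roughly 0.4 and 0.7 minutes later. Bridged archaeal tetraethers precede their unbridged partners on C18, but borrowing that order could give you false zeros at every depth.

1. Overlay m/z 1019.994 on brGDGT-1a at 1022.010, using 3 ppm windows to limit isotope interference. Inspect the minute after brGDGT-1a, then the remaining trace.
2. Fragment each candidate, because brGDGT-1b has the same formula. It readily loses a whole alkyl chain, whereas the bridge suppresses that loss.
3. Check your assignments with a characterised extract in both normal and reversed phase. The offsets come from just one method, so measure your own.
4. Integrate both confirmed peaks, summing protonated, ammonium and sodium ions. Divide by internal standard area and litres filtered, allowing for any differences in spike amount.
5. Plot those values against oxygen.

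This gives a relative profile. True concentrations, or true ratios to brGDGT-1a, would require response factors.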